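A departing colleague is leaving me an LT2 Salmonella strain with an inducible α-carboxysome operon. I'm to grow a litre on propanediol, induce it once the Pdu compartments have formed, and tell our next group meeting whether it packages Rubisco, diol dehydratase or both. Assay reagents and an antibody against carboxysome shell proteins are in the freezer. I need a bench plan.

I should run the standard carboxysome and Pdu purifications separately and assay both enzymes in each. That means two half-litre pellets from the same flask, separated before any lysis buffer goes in, and four activity measurements at equal protein.

One purification would only give me half the story. In LT2 building both structures, dehydratase activity is undetectable after the carboxysome route, and Rubisco activity is undetectable after the Pdu route, yet each route recovers its own enzyme. The antibody could make things worse by reassuring me. Carboxysome shell proteins appear in the Pdu preparation too, so a positive blot beside a blank Rubisco assay might tempt me to announce that the strain builds empty carboxysomes. Particle size is too similar between the preparations to flag the mistake.

Could I save effort by lysing everything together and dividing afterwards? It isn't established that a common lysate yields both populations, so I'll follow each protocol from its own first step. My slide will be a table with two preparations and two enzymes.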